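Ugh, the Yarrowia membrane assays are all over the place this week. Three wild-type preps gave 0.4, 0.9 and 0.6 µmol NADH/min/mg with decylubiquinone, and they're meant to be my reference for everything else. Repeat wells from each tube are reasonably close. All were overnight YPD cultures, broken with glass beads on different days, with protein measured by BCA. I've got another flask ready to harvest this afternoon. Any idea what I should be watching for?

My best bet is that the preps contain different amounts of mitochondrial membrane per milligram of protein, because of differences in growth stage and bead breakage. Close repeat wells make pipetting an unlikely cause.

For this afternoon's flask, record the OD600 and check under the microscope for hyphae and contamination. An overnight culture can be anywhere from exponential to stationary, and Yarrowia needs plenty of air, so from now on fix the starting OD, harvest OD and shaking, with baffled flasks no more than a fifth full. If you have enough cells, split the pellet and break the halves separately to see how much the prep alone varies.

Keep the ratio of cells, buffer and beads constant, add fresh PMSF at 1 mM, and use fixed bursts, such as 30 seconds with a minute on ice between them. Clear debris at about 2,000 g, pellet the membranes at about 100,000 g for an hour, wash once and homogenise thoroughly. Washing removes soluble protein and any DTT, which inflates BCA readings.

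The next suspect is NDH2, Yarrowia's alternative NADH dehydrogenase, which also reduces decylubiquinone. Unless your strain lacks it, use 200 µM deamino-NADH, which NDH2 barely oxidises, and keep using it if you go on to purify the enzyme, since NDH2 can co-purify. Taking only the NADH rate sensitive to about 2 µM piericidin A works for wild type, but is unsafe for quinone-site mutants, which may be resistant. Sealed vesicles can also hide complex I from NADH, so give every prep the same freeze-thaw history and test whether about 20 µg/mL alamethicin raises the rate.

The quickest way to sort this out is to run all three old preps on one plate, with and without inhibitor, alongside NADH:hexaammineruthenium activity and a repeat BCA with a little SDS. If they now agree, blame the daily assay or protein measurement. If only the inhibitor-sensitive rates agree, it was NDH2. If those rates track the ruthenium rates, complex I content differs and you can report the ratio. A low ratio suggests damage, and I'd replace that prep. Then pool the good membranes and freeze aliquots as a reference for every plate. With mutants, use the ratio only when the deamino-NADH rate clearly exceeds that of inhibited wild type, since dividing background by a low content can make a dead enzyme look active.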